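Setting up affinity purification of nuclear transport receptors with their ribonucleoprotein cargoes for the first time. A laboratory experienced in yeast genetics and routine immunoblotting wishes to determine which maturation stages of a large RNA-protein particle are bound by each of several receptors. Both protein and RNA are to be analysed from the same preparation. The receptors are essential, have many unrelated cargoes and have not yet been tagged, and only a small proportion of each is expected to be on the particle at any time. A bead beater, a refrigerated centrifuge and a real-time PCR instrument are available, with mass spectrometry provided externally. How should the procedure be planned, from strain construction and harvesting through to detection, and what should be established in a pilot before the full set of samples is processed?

Use a rapid, single-step purification of each tagged receptor and split the eluate for protein and RNA. Assuming yeast, add a C-terminal protein A or GFP tag at each endogenous locus, then confirm full-length protein, normal growth and normal precursor processing. Move the tag if any is impaired. Include an untagged parent and a tagged, stably bound assembly factor as controls.

Start with 2 litres per strain at an OD600 of about 0.8, harvested quickly and frozen in liquid nitrogen. Bead beat in five 30 second bursts, cooling between them, in 20 mM HEPES pH 7.5, 100 mM potassium acetate, 5 mM magnesium chloride and 1 mM DTT with protease and RNase inhibitors. Add 0.1% NP-40, clear at 15,000 g for 10 minutes and save 1% as input. Bind to magnetic beads, which suit large particles, for 30 to 60 minutes at 4°C and wash four times quickly.

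Elute a third in SDS for protein and extract the rest with acid phenol, followed by DNase. Immunoblot for bait and stage-specific factors, and run random-primed RT-qPCR across processing sites, with no-RT controls and an unrelated RNA. Express recovery as a percentage of input relative to untagged. Amplicons often detect several precursors, so confirm stage assignments by northern blot.

Pilot one receptor and both controls. Establish that precursors remain intact and soluble, that most bait is captured, and that particle enrichment is reproducibly severalfold above background, comparing 100 and 200 mM salt. Compare complete buffers too, since Crm1 can lose pre-ribosomes in an acetate/magnesium/Triton buffer that suits assembly factors. For that pairing, use 25 mM sodium phosphate pH 7.2, 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and 0.2% NP-40, although particles may not stay intact in EDTA. Other receptors need their own comparison, and each must recover a known cargo before a missing stage means anything.

Low absolute recovery is expected. If bait is still recovered without particles, try mild formaldehyde fixation or, for exportins, GTP-locked Ran, which would instead release importin cargo. If unrelated cargoes overwhelm the signal, scale up, elute by protease cleavage and repurify through a second tag on the particle. Building a TEV site into the original tag keeps this option open.

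Only then process three independent cultures per receptor, with controls in every batch, and agree the elution buffer with the mass spectrometry facility beforehand.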